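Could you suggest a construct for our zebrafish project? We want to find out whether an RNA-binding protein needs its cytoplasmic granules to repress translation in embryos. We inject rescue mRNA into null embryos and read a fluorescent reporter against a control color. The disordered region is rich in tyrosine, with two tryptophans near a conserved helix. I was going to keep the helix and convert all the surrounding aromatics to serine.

Convert only the tyrosines first, and mutate the tryptophans separately. Keeping a helix does not guarantee activity: TDP43's flanking tryptophans assist splicing without being needed for droplets, whereas swapping only its phenylalanines for serine stops condensation and mostly spares function. Your broad mutant could likewise fail for reasons unrelated to granules.

Your protein's dispensable type is unknown, so verify loss of condensation in embryos and with purified protein, adding substitutions only if necessary. Compare repression at equal protein levels. Rescue without granules argues against needing them, while failure alone settles nothing.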